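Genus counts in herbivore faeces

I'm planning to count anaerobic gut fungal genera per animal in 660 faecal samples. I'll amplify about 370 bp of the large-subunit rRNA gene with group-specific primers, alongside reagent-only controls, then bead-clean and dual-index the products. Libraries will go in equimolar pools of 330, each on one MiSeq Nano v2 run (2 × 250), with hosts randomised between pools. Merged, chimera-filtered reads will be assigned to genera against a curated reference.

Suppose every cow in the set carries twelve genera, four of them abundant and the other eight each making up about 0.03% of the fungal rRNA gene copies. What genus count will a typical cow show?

Let's start with the read budget. A Nano v2 run gives roughly one million read pairs. Dividing by 330 gives us about 3,000 per animal, and perhaps 2,000 after PhiX, merging and filtering.

Is that too shallow? For the four abundant genera, it is plenty. But a genus at 0.03% contributes an expected 0.6 reads, so its chance of appearing at all is 1 − exp(−0.6), or about 45%. We therefore see three or four of the eight rare genera. Even with all 3,000 reads, we see only about five. Randomising hosts between pools cannot recover the missing ones.

Most of those detections will also be single reads. If we require two reads, detection falls to about 12% per rare genus, leaving roughly one of the eight.

So a typical cow will show about seven or eight genera if single reads count, and about five if we discard them, well short of twelve. To recover all eight rare genera in about 95% of cows, we need roughly 17,000 usable reads each, or 25,000 with a two-read minimum. We should use much smaller pools, around 25 to 35 per Nano run, or about 165 per standard v2 run.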